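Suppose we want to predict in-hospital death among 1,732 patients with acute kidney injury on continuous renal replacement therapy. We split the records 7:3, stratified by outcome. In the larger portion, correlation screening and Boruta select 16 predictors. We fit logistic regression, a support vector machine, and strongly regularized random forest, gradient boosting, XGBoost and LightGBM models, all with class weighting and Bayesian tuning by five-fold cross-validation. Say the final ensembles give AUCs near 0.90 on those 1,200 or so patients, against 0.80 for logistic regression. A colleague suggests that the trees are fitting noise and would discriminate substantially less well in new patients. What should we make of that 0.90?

The 0.90 was measured on the patients used to select predictors, tune hyperparameters and fit the final models, so it is an apparent AUC. The question is whether regularization has kept its optimism small.

Regularization limits how closely trees follow individual patients, but hundreds of shallow trees still contain many fitted splits and leaf values. Cross-validated tuning chooses the settings that perform best on held-out folds, without requiring training and held-out performance to agree. The winning settings can readily score 0.90 on fitted patients and 0.80 or less on others. Class weighting does not prevent this. A drop of about 0.05 would already erase half the apparent advantage, and with 1,200 patients and a noisy clinical outcome, a rough expectation is 0.08 to 0.15.

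Logistic regression provides a useful anchor. With 16 predictors and probably several hundred deaths, its optimism should be only around 0.01 to 0.03. For the ensembles to retain 0.90, they would need to have found very strong interactions or nonlinearities that it missed. Some exist in critical illness, but routine severity measures mostly relate to death in ways that a regression captures reasonably well. A real gain of a few hundredths is plausible, while a gain of 0.10 is unlikely.

Running Boruta on the whole training portion adds a smaller bias. It affects all the models and also flatters the cross-validation scores, since the held-out folds helped choose the predictors.

The colleague is therefore probably right. The ensembles will most likely score roughly 0.75 to 0.82 in new patients, close to logistic regression. The models should be frozen and evaluated once on the roughly 520 reserved patients, with paired AUC comparisons and a calibration check, since class weighting can distort predicted risks. That held-out AUC, uncertain by roughly 0.04 either way, is the figure to report as performance.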